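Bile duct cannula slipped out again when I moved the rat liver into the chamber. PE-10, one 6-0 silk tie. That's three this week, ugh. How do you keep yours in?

Give the tubing a ridge for the tie to catch on, and add a second tie and some strain relief. Silk grips smooth polyethylene poorly, so even the weight of the line can pull it out during transfer.

1. Prepare the cannula beforehand. Cut 3 to 4 cm of PE-10 with a short bevel, and make a small bulge 2 to 3 mm behind the tip with gentle heat or a tiny ring of cyanoacrylate on roughened tubing, fully cured. Tug the ridge and flush to check that it's secure and open.

2. Ligate the duct near the pancreas and leave long tails for traction. Clear enough fat for the ties to bite, without stripping the wall.

3. Insert about 5 to 8 mm, staying below the hilar confluence so that all lobes drain.

4. Tie 6-0 silk around the duct and cannula between the ridge and the entry hole, then add a second tie beside it. Check that bile still flows, since overtightening can pinch the tubing or cut the duct.

5. Tie the traction tails around the tubing and knot them to the tails of a cannula tie. Divide the duct beyond that ligature, keeping a tag of tissue as a handle.

6. Move the liver on a small dish or its chamber support, with the cannula lying loose beside it. Only once it's positioned should you add any extension and tape it to the chamber, leaving a slack loop and the outlet slightly below the liver.

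Look at the next one that fails. An intact loop left on the duct means the tubing slid and needs a better ridge, while duct tissue still tied to the cannula means it tore and needs more slack or gentler knots.

If one comes out mid-transfer, start portal perfusion first, then recannulate a little higher. As a last resort, a speck of tissue glue at the dried entry point will help hold it.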